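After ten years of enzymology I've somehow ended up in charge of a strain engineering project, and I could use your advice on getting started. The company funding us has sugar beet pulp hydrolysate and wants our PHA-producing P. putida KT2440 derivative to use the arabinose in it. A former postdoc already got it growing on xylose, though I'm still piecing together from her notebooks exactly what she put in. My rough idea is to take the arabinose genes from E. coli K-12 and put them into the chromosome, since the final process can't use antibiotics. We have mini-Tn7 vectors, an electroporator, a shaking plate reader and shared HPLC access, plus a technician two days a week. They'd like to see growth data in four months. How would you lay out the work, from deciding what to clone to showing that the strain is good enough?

I'd integrate E. coli araC and araBAD with their native promoters. Existing uptake may suffice, and the AraE transporter can impair growth, probably through overexpression. This varies between strains, so check by building a version with araE alongside.

First, sequence your strain's genome to see what the postdoc added (XylE may also import arabinose), whether attTn7 is free, and whether gcd is deleted, since Gcd oxidises arabinose. If the site is occupied, use sacB allelic exchange, which can replace gcd simultaneously.

Spend six weeks building, verifying and removing the marker with Flp. Then compare clones with the parent in M9 with 5 g/L arabinose at 30 °C. Long, uneven lags suggest mutants are taking over, so sequence late growers. Reserve month three for serial transfers if growth is slow.

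In month four, test hydrolysate in flasks, measuring sugar consumption by HPLC, PHA under nitrogen limitation, and stability over 50 antibiotic-free generations. Agree on targets with the company now, and check the parent's hydrolysate tolerance early.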